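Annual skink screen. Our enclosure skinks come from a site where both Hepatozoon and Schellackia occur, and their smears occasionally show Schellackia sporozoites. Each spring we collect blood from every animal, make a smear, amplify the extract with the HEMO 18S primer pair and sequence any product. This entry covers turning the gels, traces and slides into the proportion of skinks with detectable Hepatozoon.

Hepatozoon can be hidden when a screen uses HepF300/HepR900, because that pair favors eimeriorinids such as Schellackia and can give a clean eimeriorinid trace from an animal carrying both. Our screen uses the hemogregarine-specific HEMO pair, so Schellackia does not compete for the primers. Score the results in the ordinary way.

1. Check the controls. The positive control must amplify and the blanks must stay empty, since a failed or contaminated run cannot be scored.

2. Confirm that each tube is logged as a blood extract. Tail tips reveal fewer infections and would make the years hard to compare. Salt and kit extractions are both suitable for blood.

3. Identify each sequence, and score a Hepatozoon match as positive. Sequencing confirms that the band is the intended product and shows which hemogregarine it came from.

4. Score a valid reaction without a product as "not detected." This also applies to skinks with Schellackia on their smears. They need no additional PCR, because they have already had the test that would settle their status.

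5. Compare the slides with the PCR results and accept any verified positive. Gamonts establish hemogregarine infection even when there is no band. A slide without gamonts does not overturn a sequence, because microscopy misses light infections.

6. Divide the number of positive skinks by the number tested, and report this as detected prevalence by conventional PCR and microscopy. Naming the methods matters because both can miss light infections that qPCR would find.

7. Record Schellackia sightings separately as incidental findings. The HEMO reaction does not test for that parasite, and it is usually sparse on smears, so these records cannot show that the other skinks are free of it.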